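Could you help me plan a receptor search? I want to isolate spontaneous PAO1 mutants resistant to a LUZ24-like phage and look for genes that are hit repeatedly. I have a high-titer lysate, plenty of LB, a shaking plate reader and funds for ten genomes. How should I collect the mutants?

Settle the medium first. Certain LUZ24-like phages multiply on PAO1 in LB yet kill too little to enrich resistant cells. Acetate minimal medium lets them clear the strain and select mutants without the polysaccharide Psl, their receptor. This is established for two close relatives in one PAO1 background, and laboratories report mixed outcomes, so test yours.

Set up triplicates in LB and in MOPS minimal medium containing 20 mM acetate, calcium chloride and ferrous chloride. Start at 10⁵ CFU/mL, with and without one phage per cell, and read OD600 hourly for 24 hours at 37°C. Look for infected wells that stay clear or lyse while controls grow, even if they regrow later.

For selection, grow the parent to OD600 0.5 and combine about 10⁵ cells with 10⁸ PFU per 200 µL well. Seal and shake for 36–48 hours. Streak independent survivors three times, confirm resistance, and sequence them with the parent. Verify candidates by adsorption and complementation.

Start with LB if it clears, and use minimal medium if only that does.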